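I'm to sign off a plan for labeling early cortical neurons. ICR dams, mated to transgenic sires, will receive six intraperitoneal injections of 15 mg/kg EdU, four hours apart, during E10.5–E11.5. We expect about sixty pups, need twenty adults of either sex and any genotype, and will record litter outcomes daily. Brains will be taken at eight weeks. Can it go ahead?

Frequent injections in pregnancy, followed by rearing, make me check whether enough young will live. Such a plan fails when the schedule exceeds what that strain tolerates at that stage. During E11.5–E12.5 this very regimen costs almost every pup, for reasons nobody knows, and has to be cut to four injections six hours apart.

Our window is the preceding day, however. With ICR mothers at this dose, six injections during E10.5–E11.5 are workable, and about 60% of pups reach adulthood. Sixty pups should therefore give around thirty-six adults, comfortably more than the twenty required.

The strain, dose and stage all match the conditions in which the schedule works, and the numbers already absorb the expected loss. I'll sign it off with the four-hour spacing unchanged.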